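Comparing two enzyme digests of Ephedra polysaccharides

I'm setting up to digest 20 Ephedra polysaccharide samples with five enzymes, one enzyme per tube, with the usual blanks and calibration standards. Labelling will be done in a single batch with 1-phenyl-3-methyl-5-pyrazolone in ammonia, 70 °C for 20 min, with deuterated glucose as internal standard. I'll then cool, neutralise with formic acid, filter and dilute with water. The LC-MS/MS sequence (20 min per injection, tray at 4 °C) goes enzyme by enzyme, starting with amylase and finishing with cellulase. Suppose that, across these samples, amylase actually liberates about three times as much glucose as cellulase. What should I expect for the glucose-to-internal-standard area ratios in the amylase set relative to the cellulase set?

One hundred digests at 20 min each take about 33 h, or somewhat longer with blanks and standards. The amylase and cellulase sets are centred roughly 27 h apart, so any decay of labelled glucose in the tray falls mainly on the cellulase set.

Such decay is possible, although neutralisation and cooling should slow it. More importantly, deuterated glucose is labelled in the same tube and forms essentially the same derivative. Even if 30% of both were lost during the wait, their ratio would be unchanged. Turning a threefold difference into fourfold would require glucose to fall by 25% relative to its deuterated counterpart. A small isotope effect acting on a modest loss should give a few percent at most. Drift in source sensitivity largely cancels in the same way, since the two nearly coelute.

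Reagent exhaustion or detector saturation could instead compress the difference. As a rough illustration, 100 μL of 0.5 M reagent supplies 50 μmol, whereas even 1 mg of glucose is about 5.6 μmol and consumes about 11 μmol. Typical conditions therefore leave ample reagent, and incomplete labelling affects analyte and standard alike. Saturation matters only if the stronger digests exceed the linear range, which the calibration standards will reveal and further dilution will remedy.

The amylase set should therefore show glucose-to-internal-standard area ratios about three times those of the cellulase set, after blank correction and with equal internal standard additions. Absolute peak areas may fall late in the sequence, but the enzyme-by-enzyme order should not materially distort this glucose comparison.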